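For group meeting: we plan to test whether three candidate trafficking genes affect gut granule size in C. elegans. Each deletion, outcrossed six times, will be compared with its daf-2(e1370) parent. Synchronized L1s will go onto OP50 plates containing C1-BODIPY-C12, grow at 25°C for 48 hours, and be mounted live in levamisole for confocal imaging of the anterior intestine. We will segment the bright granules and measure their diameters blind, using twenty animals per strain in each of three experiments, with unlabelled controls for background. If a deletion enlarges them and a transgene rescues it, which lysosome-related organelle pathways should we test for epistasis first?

For an enlargement to show up, we need comparably staged animals that eat the dye and load it into gut granules. Our growth conditions put that in doubt. The daf-2(e1370) allele is temperature-sensitive and dauer-constitutive, so L1s raised at 25°C will almost all head into dauer, even with plenty of food. At 48 hours we would very probably be imaging dauers or larvae about to become dauers, with feeding shutting down and the intestine remodelled for fat storage. Dye eaten earlier could still give us bright spots, so the images might look usable. A deletion that merely altered dauer entry could then appear to change granule size, and its transgene would rescue that too.

We also need the bright objects to be the right organelle. C1-BODIPY-C12 labels lipid droplets as well as lysosome-related organelles, and daf-2 animals accumulate fat. Unlabelled controls tell us the background, but cannot say which compartment holds the dye. Gut granule autofluorescence under violet excitation should distinguish them reasonably well.

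The other worries seem smaller. Six outcrosses plus rescue deal adequately with background mutations, levamisole is applied briefly and equally to all strains, and blind measurement over three experiments is sound, provided we do not count granules as independent replicates.

So we will grow all strains at 15°C and image at mid-L4, judged by vulval morphology instead of elapsed time, and we will measure only BODIPY-positive objects that also autofluoresce at 405 nm. If a rescuable enlargement appears under those conditions, we would start epistasis with the GLO-1 Rab and its regulator GLO-3, then AP-3 through apb-3, followed by BLOC-1 and HOPS. Partial loss-of-function alleles should be the most informative, since mutants without gut granules leave us nothing to measure.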